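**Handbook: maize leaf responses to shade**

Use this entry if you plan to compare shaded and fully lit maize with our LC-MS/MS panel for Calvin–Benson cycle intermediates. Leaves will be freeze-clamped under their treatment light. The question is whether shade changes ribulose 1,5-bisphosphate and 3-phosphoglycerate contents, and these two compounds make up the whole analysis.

Comparing calibrated totals is the usual first choice, and it is right here.

1. Confirm the analytes. Maize sedoheptulose 1,7-bisphosphate can stay substantially unlabelled in ¹³CO₂, so conclusions resting on it need a labelling check. It enters neither of your measurements, and totals remain reasonable for the other intermediates.
2. Quantify each compound against its own standard, because detector responses differ.
3. Express amounts per leaf area, so that sample size does not drive the comparison.
4. Compare replicate plants to capture biological variation, and report the totals without further correction.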